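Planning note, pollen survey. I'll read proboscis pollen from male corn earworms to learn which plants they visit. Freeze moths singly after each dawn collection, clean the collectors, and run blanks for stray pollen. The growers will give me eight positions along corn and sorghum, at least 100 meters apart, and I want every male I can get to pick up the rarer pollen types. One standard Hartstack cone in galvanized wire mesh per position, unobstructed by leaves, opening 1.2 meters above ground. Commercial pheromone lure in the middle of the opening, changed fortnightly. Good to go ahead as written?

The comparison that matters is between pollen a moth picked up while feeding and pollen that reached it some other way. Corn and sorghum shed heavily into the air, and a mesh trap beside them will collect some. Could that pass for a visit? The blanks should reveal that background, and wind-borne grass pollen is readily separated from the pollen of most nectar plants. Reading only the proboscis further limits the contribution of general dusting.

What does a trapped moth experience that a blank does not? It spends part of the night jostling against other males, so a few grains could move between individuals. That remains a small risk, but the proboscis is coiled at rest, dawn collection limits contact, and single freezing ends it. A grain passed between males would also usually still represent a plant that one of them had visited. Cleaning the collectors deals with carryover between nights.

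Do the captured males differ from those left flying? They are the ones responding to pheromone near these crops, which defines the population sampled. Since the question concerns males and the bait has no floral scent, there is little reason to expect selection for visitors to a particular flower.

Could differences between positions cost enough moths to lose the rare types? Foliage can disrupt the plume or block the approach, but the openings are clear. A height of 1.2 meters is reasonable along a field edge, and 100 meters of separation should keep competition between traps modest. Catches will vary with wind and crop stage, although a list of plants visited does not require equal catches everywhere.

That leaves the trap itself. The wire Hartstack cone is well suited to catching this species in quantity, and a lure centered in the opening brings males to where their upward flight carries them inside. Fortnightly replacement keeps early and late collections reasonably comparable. Is a good standard trap also the most productive one I could put there? I cannot work that out from these details, and they give no hint of what to alter. It took experimental work to suggest that the brightness of the trap can matter: covering bare wire with white cheesecloth can raise the catch of males, possibly because they see it better against foliage at night. The increase is sometimes small and sometimes several times over, and it has not been widely tested, so I should not count on a particular figure.

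Since I want every male, and a comparison still supplies moths for pollen, I will make that change before settling on bare wire. Wrap the cone and collector on four of the eight traps in white cheesecloth, leaving the entrance and funnel open and the collector removable. Run them as four wrapped and bare pairs with identical lures, exchanging positions nightly for eight nights. If the wrapped traps take the larger share of the nightly catches, wrap the rest for the remainder of the survey.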